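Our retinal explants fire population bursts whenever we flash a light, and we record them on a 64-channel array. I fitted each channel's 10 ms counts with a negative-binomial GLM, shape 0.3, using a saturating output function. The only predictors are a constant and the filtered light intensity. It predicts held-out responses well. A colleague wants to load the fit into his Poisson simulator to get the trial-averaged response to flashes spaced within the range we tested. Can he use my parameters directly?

Yes, he can use them unchanged.

Swapping the count distribution becomes risky when a model sustains bursts by feeding its own spikes back into its rates. In that situation, the many zeros in negative-binomial counts appear to help activity collapse, and Poisson draws with the same weights can stretch the bursts out.

Your predictors are just a constant and the light. No sampled spike ever affects a later rate, so the stimulus fixes the whole time course of the mean count λ, including the end of each response. Both distributions have mean λ, and their trial averages converge on the same curve.

Send him the biases, stimulus filters, output function and bin width. He should filter each flash sequence, add the bias, apply the output function, and average his simulated trials. He could also read the answer directly from λ. Have him reproduce one of your held-out predictions to catch any mistakes in units.

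His individual trials will be less variable than your model's, but that does not bias the average he wants.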